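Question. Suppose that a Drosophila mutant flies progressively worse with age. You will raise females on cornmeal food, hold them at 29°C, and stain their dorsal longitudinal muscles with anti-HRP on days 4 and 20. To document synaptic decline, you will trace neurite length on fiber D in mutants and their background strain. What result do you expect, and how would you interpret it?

Model answer. The design infers that something works from the fact that it is still there. Such inferences are too optimistic whenever a damaged thing can linger. Bacteria with harmful edits in essential genes, for instance, can remain detectable by sequencing soon after editing, probably because spare enzyme capacity delays the harm, and so the edits look tolerated.

Here the lingering object is neuronal membrane, which HRP labels with or without intact synapses. A search for shortening could therefore wrongly clear the mutant.

I expect unchanged or longer arbors with deteriorating synapses. The growth is an observation about such mutants, and does not follow from the bacterial case. Nor is it guaranteed, since direction varies with genetic background and type of perturbation.

The more consistent sign is a falling fraction of boutons with Synapsin and dPak. I would co-stain for both, image a fixed volume, and identify boutons by HRP alone so that those without markers are included. With thresholds set from young controls, I would calculate each marker's percentage and test for a genotype-by-age interaction. A steeper fall in mutants would support a maintenance defect, however long their arbors.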